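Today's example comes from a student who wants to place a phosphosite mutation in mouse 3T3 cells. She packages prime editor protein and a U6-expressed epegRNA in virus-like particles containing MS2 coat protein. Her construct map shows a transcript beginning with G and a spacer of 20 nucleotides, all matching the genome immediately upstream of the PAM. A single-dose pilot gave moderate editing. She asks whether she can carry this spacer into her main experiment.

A hasty verdict would blame that leading G and send her off to reclone a perfectly suitable spacer. Recall when a G causes trouble. If a protospacer starts with another base and we put G in front to help U6, we get 21 nucleotides. The overhang probably weakens loading, and with the brief dose that particles provide, some targets lose severalfold in editing. The remedy there is a 20-mer with either its native first base or G in its place.

Now count hers. There are twenty bases, and every one is genomic. Her G is position one of the protospacer, and the transcript starts there. Nothing overhangs, so she should keep the spacer and proceed normally.

First, she confirms that the plasmid sequence agrees with the map, as she would for any construct. Second, she considers silent substitutions near her edit, which can help it escape mismatch repair. Third, because her particles use MS2 coat protein, she makes sure there is one MS2 hairpin in stem-loop 2 of the scaffold. Adding more can make editing worse.

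Fourth, she produces and concentrates the particles and counts them by capsid ELISA. Fifth, she treats replicate wells at several doses, since one pilot dose cannot tell her where she sits on the curve. After about three days she sequences the target. She takes the reads with the right edit and no indel, divides by all aligned reads, and selects a dose that meets her needs.

What if no dose is good enough? Then she gives some cells guide plasmid and others editor plasmid, a day ahead of the particles. If only the guide helps, guide supply is limiting. She can follow that up with RT-qPCR spanning the spacer and 3′ extension, expressed per particle. Those are ordinary troubleshooting steps, and her spacer goes forward as designed.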